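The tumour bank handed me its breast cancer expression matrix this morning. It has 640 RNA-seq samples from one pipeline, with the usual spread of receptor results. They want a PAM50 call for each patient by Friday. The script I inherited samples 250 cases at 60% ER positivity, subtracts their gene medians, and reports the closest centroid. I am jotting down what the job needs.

Above all, I must recentre on the plain average of the subtype means. The inherited script alone leaves roughly 5% of calls varying between runs, because even 250 ER-matched cases give enough reference noise to tip tumours poised between two centroids. I will use its output just to group all 640, take each gene's mean log2 expression per subtype, and average those means equally, omitting Normal-like if sparse. Subtracting that from the original values and reclassifying should leave about 1% varying, which I will verify across ten seeds.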